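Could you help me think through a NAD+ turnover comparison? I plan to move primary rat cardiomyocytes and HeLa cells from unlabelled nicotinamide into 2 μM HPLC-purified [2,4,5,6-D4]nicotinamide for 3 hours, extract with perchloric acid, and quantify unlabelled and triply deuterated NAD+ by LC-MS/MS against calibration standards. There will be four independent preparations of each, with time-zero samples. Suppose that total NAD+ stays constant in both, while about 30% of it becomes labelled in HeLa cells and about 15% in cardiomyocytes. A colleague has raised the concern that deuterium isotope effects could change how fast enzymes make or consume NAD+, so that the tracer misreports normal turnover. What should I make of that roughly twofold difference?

Your colleague's concern depends on which bonds break. Salvage and NAD+-consuming enzymes make or cleave the glycosidic bond, leaving the ring deuteriums with secondary effects of roughly a few percent. Dehydrogenases do break the C4 bond, but redox cycling is so much faster than turnover that even a severalfold slowing would strip that deuterium early. This is why triply deuterated NAD+ is the right species to measure. An artefact would also have to differ about twofold between the cell types, which is implausible.

The medium change does more than add label: it sets the nicotinamide supply, while unlabelled nicotinamide released inside cells can be recycled. That makes your rates somewhat low, but nicotinamide crosses membranes readily, and constant NAD+ argues against starvation. Perchloric acid destroys NADH but preserves labelled and unlabelled NAD+ alike, so it should not distort their ratio.

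I would take the difference as real: HeLa cells replace their NAD+ about twice as fast under these conditions. Assuming one well-mixed pool, the rate constants are roughly 0.12 and 0.054 per hour, giving half-times of about 6 and 13 hours. These are fractional rates, so multiply by each pool size before comparing absolute fluxes.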